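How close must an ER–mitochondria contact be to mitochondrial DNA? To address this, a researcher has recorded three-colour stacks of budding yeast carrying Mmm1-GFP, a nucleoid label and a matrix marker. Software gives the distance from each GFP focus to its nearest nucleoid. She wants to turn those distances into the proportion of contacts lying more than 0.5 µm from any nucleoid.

The detected foci comprise C contacts and S strays, because C-terminally tagged Mmm1 also clusters off mitochondria, without detectable partners, in approximately one quarter of otherwise normal-looking cells. Nucleoids lie inside mitochondria, so strays will tend to score as distant. If all do, and D contacts are distant, the apparent proportion is (D + S)/(C + S). When D is small, a few strays greatly exaggerate it.

To recover D/C, retain only foci bordering matrix signal within individual slices, preferably verified with tagged Mdm12. Report the fractions of foci removed and cells involved, as their frequency across strains is little known.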